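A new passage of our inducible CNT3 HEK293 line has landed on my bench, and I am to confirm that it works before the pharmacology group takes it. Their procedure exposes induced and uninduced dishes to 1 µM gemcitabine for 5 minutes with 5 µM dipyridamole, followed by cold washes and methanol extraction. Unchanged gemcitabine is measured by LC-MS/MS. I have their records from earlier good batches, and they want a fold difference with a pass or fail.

Is there any reason to change the inhibitor? Dipyridamole can be a poor choice when the analyte is unlabelled uridine. Cells contain uridine already, and the mass spectrometer counts it along with whatever was added. Blocking both ENT1 and ENT2 may hold that pool inside, lifting the uninduced signal and narrowing the ratio.

Here the analyte is gemcitabine. The cells do not make it, so they have no pool of their own to retain. Blocking both equilibrative transporters should do what is intended, which is to limit background entry and the escape of drug brought in by CNT3. I will keep dipyridamole.

I will run the procedure as written, in triplicate, with routine drug-free blanks that I expect to be negligible. After normalising to protein from parallel dishes and to uptake time, I will divide the induced rate by the uninduced rate. The group's earlier good batches used the same substrate and inhibitor, so they provide the right pass threshold. If this passage meets it, I can hand the cells over.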